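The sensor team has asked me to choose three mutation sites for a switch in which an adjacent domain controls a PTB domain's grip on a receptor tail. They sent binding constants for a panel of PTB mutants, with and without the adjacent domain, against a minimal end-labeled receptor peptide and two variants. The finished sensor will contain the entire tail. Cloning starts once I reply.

I can't choose from this spreadsheet alone. Its strongest distal couplings may fade with a longer tail, leaving both constructs much alike and our switch with nothing to exploit. Similar affinity wouldn't rule that out, and neither would agreement between the variants. Before cloning, I'll rerun the full mutant cycles for promising sites and a couple of near-zero ones, using both constructs and a natively extended peptide. For each length, I'll subtract the coupling without the neighbor from the coupling with it. I'll nominate only sites where that difference persists beyond propagated error.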